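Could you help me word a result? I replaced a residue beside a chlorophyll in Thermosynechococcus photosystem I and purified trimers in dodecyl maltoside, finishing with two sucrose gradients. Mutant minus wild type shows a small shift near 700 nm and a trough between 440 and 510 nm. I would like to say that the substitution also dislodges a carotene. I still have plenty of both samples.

Test that claim first, because extra carotenoid clinging to your wild type would produce the same trough, even after two gradients. HPLC would count it along with the integral pigment.

Put both samples through a third gentle sucrose gradient side by side, collect the trimers and rescan. Scale the spectra to equal 550–750 nm areas, assuming equal chlorophyll counts, and overlay the old and new differences. If the trough disappears while the red shift stays, it was loose pigment. If it merely shrinks, spin again. Pursue carotene loss only if the trough persists.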